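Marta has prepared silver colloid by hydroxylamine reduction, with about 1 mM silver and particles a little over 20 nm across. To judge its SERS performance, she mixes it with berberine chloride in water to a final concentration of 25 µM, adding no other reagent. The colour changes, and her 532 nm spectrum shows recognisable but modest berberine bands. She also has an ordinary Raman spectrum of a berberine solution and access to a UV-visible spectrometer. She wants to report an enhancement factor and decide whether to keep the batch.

Question 1. Does her spectrum give a fair measure of the colloid?

Answer. It probably does not. Berberine is the only aggregating agent, so its dose decides which silver clusters form. The response has a sharp maximum near 1 µM, is several times lower across 10-100 µM, and is undetectable at 0.1 µM. She is working on the weak plateau. The analytical enhancement factor, (I_SERS/c_SERS)/(I_Raman/c_Raman), then penalises her twice, because the intensity is lower and the concentration counts molecules that never adsorbed. Using 25 times the optimal dose could make the factor around a hundred times smaller.

Question 2. Could the colour change or a surface coverage calculation identify the right dose?

Answer. Neither can. Overdosed mixtures also aggregate and change colour. The monolayer estimate, c = Nπd²/a, uses the molar particle concentration N, diameter d and molecular footprint a. Reasonable choices of N give anything from roughly 0.2 to 5 µM, which covers the entire peak. The useful guide is the strength of the extinction band near 700 nm, which is greatest around the best dose.

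Question 3. What should she do before deciding?

Answer. She should add 50 µL of 20 µM berberine to 950 µL of fresh colloid and measure this 1 µM mixture at once. Because the optimum is only coarsely known and may move with the preparation, she should also try 0.1, 10 and 100 µM, then smaller steps around the winner. For mixtures of equal age, she should compare the 1242-1308 cm⁻¹ band area and the extinction near 700 nm, allowing 5-10% scatter in the Raman repeats. Several normalised bands should trace the same curve, which would argue against molecules merely changing orientation. Finally, she should calculate the factor at the best concentration, state that concentration, and use it for any batch comparison.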